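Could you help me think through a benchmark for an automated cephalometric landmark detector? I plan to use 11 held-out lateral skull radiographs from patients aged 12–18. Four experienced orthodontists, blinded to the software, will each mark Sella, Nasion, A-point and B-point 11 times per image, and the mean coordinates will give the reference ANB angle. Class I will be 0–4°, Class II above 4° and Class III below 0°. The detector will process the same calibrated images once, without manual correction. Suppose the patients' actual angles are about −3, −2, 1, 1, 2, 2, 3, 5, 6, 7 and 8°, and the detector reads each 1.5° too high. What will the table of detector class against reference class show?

I'll start with whether the reference classes will hold still. A-point is hard to place, and a single ANB reading might scatter by roughly a degree. Each reference averages 44 markings, though. Even allowing for each orthodontist's persistent habits, which repetition won't remove, I'd expect a rough error of 0.3–0.5°. The nearest patients, at 1°, 3° and 5°, sit a full degree from a boundary, so a reference switch is unlikely.

Could image handling distort things? Uniform magnification and calibration change lengths but preserve angles, and both methods see the same images, so I can dismiss that.

Adding 1.5° gives me −1.5, −0.5, 2.5, 2.5, 3.5, 3.5, 4.5, 6.5, 7.5, 8.5 and 9.5°. Only the patient at 3° crosses a boundary.

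I therefore expect both reference Class III patients to be called III, four of the five reference Class I patients to be called I and one to be called II, and all four reference Class II patients to be called II. Every other cell will be zero. That is 10 of 11 in agreement, or 91%, with an unweighted kappa of about 0.86. I'd report the +1.5° bias alongside, since the table hides most of it.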